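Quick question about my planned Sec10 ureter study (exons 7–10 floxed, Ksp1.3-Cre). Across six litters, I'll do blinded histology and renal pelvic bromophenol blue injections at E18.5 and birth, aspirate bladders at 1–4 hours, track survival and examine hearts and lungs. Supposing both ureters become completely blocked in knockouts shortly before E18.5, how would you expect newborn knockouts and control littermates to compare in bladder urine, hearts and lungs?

Let's follow a knockout pup. Until nearly E18.5, its urine reaches the amniotic sac and its lungs grow normally. Then the ureters close and the renal pelves distend, but the placenta still handles fluid and solutes. Could falling amniotic fluid stunt the lungs? With only about a day left and branching largely complete, we have too little time for marked hypoplasia.

We might also suspect Sec10 deletion in the heart or lungs. However, Ksp1.3-Cre is essentially confined to renal and genitourinary epithelia, so enough recombination to malform either organ is unlikely.

At birth, our pup loses placental clearance. Nothing refills its bladder, and earlier urine has probably been voided. Potassium, acid and any fluid from suckling accumulate over hours, so what we see in the chest depends on when we collect it.

We should therefore expect empty or nearly empty knockout bladders at 1–4 hours, while most controls yield urine. Knockout lungs should be about normal in size and inflate, and hearts should be normally formed. As the pups deteriorate, probably dying within a day, they may develop secondary cardiac distension and pulmonary congestion that controls lack. We should compare freshly collected, time-matched littermates to separate these from postmortem changes.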